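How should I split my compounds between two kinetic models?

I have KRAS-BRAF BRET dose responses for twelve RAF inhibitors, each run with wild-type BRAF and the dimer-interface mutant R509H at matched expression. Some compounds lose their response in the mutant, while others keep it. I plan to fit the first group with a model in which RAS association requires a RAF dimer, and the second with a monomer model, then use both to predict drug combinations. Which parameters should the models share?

Best answer: Check the grouping before fitting anything, because you may have sorted compounds by how well they bind R509H. That substitution can weaken type I inhibitor binding severalfold while sparing type II binding. Your models would turn an occupancy difference into two mechanisms, and every combination prediction would inherit the error.

Titrate all twelve against a fluorescent ATP-site tracer on both purified kinase domains. Determine each protein's own tracer Kd, keep protein well below the IC50, and calculate Ki = IC50 / (1 + [tracer]/Kd). Wherever mutant Ki rises, extend the cellular doses. Run kinase-domain dimerization BRET over that range too, since type II compounds can still dimerize R509H. Compare raw amplitudes and mutant-to-wild-type ratios of Ki and both EC50s.

Assign a compound only if its binding is preserved and its dimers disappear. A lost response then favors the dimer model, and a retained response favors the monomer model. Carry the others through both models as unresolved. Avoid rescaling cellular curves by the Ki ratio, since shifts in isolated domains need not transfer quantitatively to cells.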